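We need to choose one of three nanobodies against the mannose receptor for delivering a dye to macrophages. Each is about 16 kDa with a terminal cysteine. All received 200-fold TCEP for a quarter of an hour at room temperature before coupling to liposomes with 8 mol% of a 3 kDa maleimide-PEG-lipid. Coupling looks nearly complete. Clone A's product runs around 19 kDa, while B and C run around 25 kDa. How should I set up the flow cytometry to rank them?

Get the three clones anchored in the same way first, or your ranking may reflect their preparation as much as their targeting. Dividing each mass gain by the 3 kDa lipid suggests one anchor on A and three on B and C. A nanobody's buried disulfide is not reliably safe from TCEP, and opening it supplies two extra thiols. Its stability varies between clones, so identical handling and equal yields do not ensure comparable products.

1. For each clone, compare 200-fold TCEP for 5 minutes at room temperature, 15 minutes on ice, and your original treatment. Remove the TCEP at once by spin desalting.
2. Test your current liposomes alongside ones with 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. Hold total PEG constant in any further adjustment, and remember that very sparse maleimide sacrifices yield.
3. Use your intended loading for all clones, within 12–500 maleimides per nanobody. Efficiency falls at the highest protein loadings. React at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then add 100-fold cysteine over maleimide.
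4. Before dialyzing, run each reaction on SDS-PAGE next to its free nanobody. Expect single, double and triple attachment near 19, 22 and 25 kDa, and any dimer near 32 kDa.
5. Select conditions for each clone that give both a high conjugated fraction of total protein and a high 19 kDa share of the conjugate. Movement from 25 to 19 kDa with milder TCEP supports over-reduction. A growing 16 kDa band means reduction or maleimide is insufficient.
6. Dialyze, then match lipid dose, dye content and nanobody density. Measure fluorescence on receptor-positive and receptor-negative cells, with and without excess free nanobody. Rank by the receptor-dependent signal that competition removes.

The suggested settings rest on gel evidence from one nanobody, and firm counts require mass spectrometry. Extra anchors may disturb fold or orientation, but a binding penalty has not been established. Include your original batches to see whether preparation changes the order.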